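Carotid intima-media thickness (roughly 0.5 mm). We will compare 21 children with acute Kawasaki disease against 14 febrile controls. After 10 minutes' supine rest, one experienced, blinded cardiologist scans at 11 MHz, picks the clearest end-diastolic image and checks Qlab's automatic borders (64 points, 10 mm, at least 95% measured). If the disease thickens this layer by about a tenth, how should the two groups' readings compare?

A tenth of 0.5 mm is 0.05 mm, so I first wonder whether the measurement is fine enough. The wavelength at 11 MHz is about 0.14 mm, but the two interfaces are far enough apart to be resolved, and averaging their positions along 10 mm estimates thickness much more finely than that.

Could choosing frames and checking borders swamp the difference? Reading error would have to approach 0.05 mm or more to dominate. With rested children, a fixed cardiac phase, automatic tracing and one experienced reader, I would expect roughly 0.02 to 0.03 mm. Blinding means that this should add scatter without favouring either group. If the total standard deviation, including real differences between children, is roughly 0.05 to 0.06 mm, the standard error of the group difference is about 0.02 mm. The expected effect is then around two and a half to three standard errors.

I expect the Kawasaki group to read higher, at about 0.55 mm against 0.50 mm, with overlapping individual values. The difference will probably reach significance, with rough power of 65 to 80%, although it will not reliably classify individual children.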